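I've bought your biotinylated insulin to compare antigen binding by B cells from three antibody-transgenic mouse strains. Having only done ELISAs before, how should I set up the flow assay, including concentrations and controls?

Start by titrating the insulin on splenocytes from each strain, then detect it with fluorescent streptavidin in a separate step. Premixing creates multimers that can hide affinity differences. Try eight fourfold dilutions from 500 nM down to about 0.03 nM (1 nM is roughly 6 ng/mL).

After red cell lysis, put 0.5 to 1 million cells per well in a round-bottom plate. Apply viability dye in PBS, then Fc block in PBS with 1% BSA and 2 mM EDTA. Avoid serum, which contains insulin and biotin. Stain with insulin in 100 µL for 30 minutes on ice and wash twice, spinning at 400 g for five minutes. Add streptavidin-PE at about 1 µg/mL with anti-CD19 and anti-IgM for 20 minutes, wash, and promptly collect at least 10,000 live, single B cells.

Include nontransgenic cells, a well lacking only insulin, and single-color compensation controls. Your key specificity control is competition with a 50- to 100-fold excess of unlabeled insulin at a midrange probe concentration.

Compare the percentage binding and median fluorescence at matched surface IgM, since more receptor also gives more signal. Use at least three mice per strain, stained together, and treat the curves as relative binding, because washing disturbs equilibrium.

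Antibodies can sometimes bind differently as surface receptors, so the strains may not rank in the order of their soluble affinities. If that happens and your controls are clean, go by the cells, and check by timing the loss of bound probe in excess unlabeled insulin, adding streptavidin afterward.

If a strain looks negative, try preformed streptavidin tetramers to reveal weak binding. Endogenous insulin can also occupy receptors, so wash cells thoroughly before staining.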